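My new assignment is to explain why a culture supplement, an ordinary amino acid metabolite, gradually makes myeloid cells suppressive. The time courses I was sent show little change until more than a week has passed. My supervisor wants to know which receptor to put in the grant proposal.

Ordinarily I would inhibit its known receptor, but that assumes the supplement stays unchanged all week. Kynurenine's slow induction of macrophage CD206, for instance, probably comes from cell-made quinolinate, with NMDA receptor/Foxo1/PPARγ signaling as the proposed route.

So I will first give vehicle, supplement or equimolar downstream product, each with and without a conversion inhibitor, and measure whether product formation falls. If only the product works under inhibition, I will pursue its receptor. If the supplement still works despite verified inhibition, I will consider direct action or another branch.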